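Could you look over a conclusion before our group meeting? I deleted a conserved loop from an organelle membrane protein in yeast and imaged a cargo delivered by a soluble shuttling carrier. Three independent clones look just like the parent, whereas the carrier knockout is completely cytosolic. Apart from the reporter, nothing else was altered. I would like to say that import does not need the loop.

Saying that now could label a loop needed for recycling as useless. Spare carrier and fresh synthesis may keep delivering cargo even if used carrier never returns. Your knockout shows that some carrier is necessary, but cannot tell you how much is surplus.

Rebuild parent and mutant with adjustable carrier expression, for example by placing a tetracycline-responsive riboswitch just before the start codon. Aim first for a tenfold drop, treat both strains alike, and verify similar levels on a blot. Ease the repression if the parent stops importing normally.

At both levels, measure organelle-to-cytosol fluorescence for your cargo and for one that travels without this carrier. If only your cargo falls behind in the depleted mutant, the loop is required when carrier is limiting. If both do, suspect a general defect.

Weaker entry could also open that gap, so fractionate undepleted cells and compare pelleted with total carrier. Enrichment in the mutant would suggest failed return. For the meeting, say that you detected no defect at native carrier levels and that a role remains open.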